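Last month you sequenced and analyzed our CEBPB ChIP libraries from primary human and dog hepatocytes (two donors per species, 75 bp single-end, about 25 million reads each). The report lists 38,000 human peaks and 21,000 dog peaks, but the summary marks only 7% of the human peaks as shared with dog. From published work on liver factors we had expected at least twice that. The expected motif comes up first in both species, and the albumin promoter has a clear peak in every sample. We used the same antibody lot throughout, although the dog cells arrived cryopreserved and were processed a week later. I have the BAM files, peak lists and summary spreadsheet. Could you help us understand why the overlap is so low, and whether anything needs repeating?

My best bet is that weaker dog data are hiding shared sites, although the way the overlap was counted could also contribute. I wouldn't repeat anything yet. The motif and albumin peak show that both ChIPs worked, but strong sites survive even in a mediocre ChIP. Your expectation is reasonable, as published liver factor comparisons give roughly 10 to 20% sharing between mammalian orders.

I haven't rechecked the files, but these are the causes I would consider, likeliest first.

1. The dog ChIP is less sensitive. Cryopreservation or poorer antibody recognition could explain the lower peak count. Compare duplication, fraction of reads in peaks and donor agreement between species. Then recall peaks at matched depth and compare the top 10,000 to 15,000 from each. A marked rise in sharing suggests that weak peaks are driving the low figure.

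2. The calculation is too strict. Your 7% is about 2,700 peaks, which is already about 13% of the dog set, so check which denominator the published work used and whether ours included unalignable peaks. Confirm that the chain file matches the dog assembly in the BAM headers, and lift 200 bp around each summit with minMatch 0.1, since the default 0.95 is too strict across species.

3. The cells were in different states. CEBPB responds to inflammation, isolation stress and time in culture. Compare viability and culture records, and look for species-biased binding near acute phase genes.

The quickest test is a heatmap of dog ChIP and input reads at the orthologous positions of human summits. Few mappable positions point to the alignment. Central enrichment at sites without a called dog peak points to missed binding. Flat signal in otherwise good libraries, especially where the motif is lost, supports real divergence.

If the dog libraries are well enriched and still complex, deeper sequencing may be enough. If enrichment is poor, repeat the dog ChIP alongside a human sample, with both cryopreserved and given the same recovery time.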